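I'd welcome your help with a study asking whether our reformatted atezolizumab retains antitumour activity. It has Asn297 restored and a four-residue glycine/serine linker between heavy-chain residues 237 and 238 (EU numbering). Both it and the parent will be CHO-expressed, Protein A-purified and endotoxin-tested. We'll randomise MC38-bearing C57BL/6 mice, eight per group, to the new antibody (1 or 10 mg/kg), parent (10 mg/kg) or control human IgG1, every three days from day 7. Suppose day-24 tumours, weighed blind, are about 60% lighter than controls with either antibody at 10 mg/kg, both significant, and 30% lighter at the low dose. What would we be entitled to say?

If the conclusion proved wrong despite clean controls, the unseen step would most likely be how the tumours were inhibited, which weights cannot reveal. One candidate is that the linker altered PD-L1 blockade. However, it lies at the lower hinge and CH2 boundary, far from the unchanged binding sites. Affinity would have to fall greatly to matter at a probably near-saturating 10 mg/kg, so this is unlikely.

Another is that restoring the Asn297 glycan revived Fc-mediated killing, disguising weaker blockade. Yet the insertion interrupts a principal Fcγ receptor contact region, so effector function probably remains low, and there is little reason to suspect weaker blockade. Even a residual Fc contribution would change the explanation while leaving the antitumour effect real. Atezolizumab recognises mouse PD-L1, so the model suits the question.

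The supported statement is that the reformatted antibody retains antitumour activity in MC38-bearing mice, reducing day-24 tumour weight by about 60% at 10 mg/kg, similar to the parent. The 30% reduction at 1 mg/kg is consistent with dose dependence. Eight mice per group and one parent dose do not establish equivalence or relative potency, and a claim of Fc silence would need receptor-binding or effector assays.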